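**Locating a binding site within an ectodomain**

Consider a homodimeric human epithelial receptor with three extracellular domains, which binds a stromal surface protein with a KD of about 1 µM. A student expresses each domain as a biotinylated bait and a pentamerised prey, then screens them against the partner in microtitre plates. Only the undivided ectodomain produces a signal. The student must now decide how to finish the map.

The next experiment is surface plasmon resonance on all three negative domains. A fragment of a homodimer can fail in both plate orientations while retaining nearly full affinity on a chip, so confirming only hits can discard the answer.

Capture the fragments and intact ectodomain in equimolar amounts beside a tag-only reference. Inject freshly gel-filtered monomeric partner at 0.1 to 10 µM. Specific, saturable binding with near-intact affinity identifies the main site. How often this succeeds is unknown, as evidence is sparse. Reserve domain pairs and forced dimers for when properly folded fragments also fail here.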